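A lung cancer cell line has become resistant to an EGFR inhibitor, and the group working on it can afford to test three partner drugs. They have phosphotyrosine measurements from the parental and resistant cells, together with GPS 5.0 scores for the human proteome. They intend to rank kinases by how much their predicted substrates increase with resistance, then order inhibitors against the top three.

Kinases with nearly identical substrate lists rank together, so the drug choice depends on how those lists arise.

Each list contains the sites scoring above a cutoff. If two lists have S shared and U unshared sites, their Jaccard index is J = S/(S + U). Suppose tightening retains fractions a and b of these, respectively. Then J becomes aS/(aS + bU), which is larger whenever a exceeds b.

Stringency therefore merges models that favour the same sites. Expect this for GPS 5.0 tyrosine kinases, including distant relatives. Training on well-studied sites is a possible, unproven cause.

It follows that you must measure before ranking. Restrict the proteome scores to known phosphotyrosines, and at false-positive rates of 15%, 9% and 4%, count kinases having any partner with J of about 0.5 or more. Check whether sites listed in more databases attract more kinases at 4%, which would suggest study bias. Starting from 15%, take the cutoff with the least overlap and adequate coverage.

Rank kinases that still overlap as one candidate group, and let the inhibitor experiments help distinguish its members.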